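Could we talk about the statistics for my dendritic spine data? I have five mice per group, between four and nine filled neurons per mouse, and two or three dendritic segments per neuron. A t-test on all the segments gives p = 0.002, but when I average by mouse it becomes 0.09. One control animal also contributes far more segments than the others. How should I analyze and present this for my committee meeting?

Treat the mouse as your experimental unit and present the result as suggestive but inconclusive. Segments from one animal are correlated, so the t-test giving 0.002 overstates your evidence. The 0.09 is defensible, and with five mice per group it doesn't show that there is no effect.

1. For the main analysis, I'd average segments within each neuron, then neurons within each mouse, and compare the five values per group with Welch's t-test. Every animal then counts equally, including your heavily sampled control. Report the difference and its 95% confidence interval.

2. As a supporting analysis, fit a mixed model, which allows for unequal sampling. In R with lmerTest, use density ~ group + (1 | mouse/neuron), with Kenward-Roger degrees of freedom. Expect a similar answer, and report both. If the degrees of freedom for group are far above eight, check the nesting and ID coding. This model is the better main analysis if you need covariates such as branch order or distance from the soma.

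3. Keep all the data from the heavily sampled control. If its values are unusual, it may have driven the pooled result. Rerun the analysis leaving out each mouse in turn to see how stable the effect size is, without using this to justify exclusions.

4. Show a SuperPlot, with neurons as small dots colored by mouse and mouse means as large symbols. Give the numbers of mice, neurons and segments in the legend.

5. Bring a power calculation based on the variation between mice and the smallest effect that would matter biologically. More mice will usually help much more than more segments. Fix the size of any new cohort beforehand, since adding animals until p crosses 0.05 inflates false positives.

You could tell the committee: "Spine density differed by X% (95% CI Y to Z, p = 0.09, five mice per group), and I propose an independent cohort of N mice to test this."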